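A signal in the predicted place identifies a molecule only if nothing else could put it there.

After DNA damage, some cells lose focal adhesion kinase and gain a smaller band on antibody blots. This looks like a cleavage fragment. It is actually FRNK, a separately made protein identical to the kinase's tail, so both size and antibody binding mislead.

Likewise, secreted amyloid precursor protein runs almost level with its full-length parent on brain blots. An antibody to a domain in both adds them together, exaggerating secretion. Each assay examines only what the candidates have in common, as may happen in the following case.

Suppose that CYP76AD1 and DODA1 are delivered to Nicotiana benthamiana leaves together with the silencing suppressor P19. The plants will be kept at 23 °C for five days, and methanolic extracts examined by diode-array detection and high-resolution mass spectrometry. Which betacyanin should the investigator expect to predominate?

The introduced pathway ends at an unstable intermediate, which the host is free to modify. Attaching one group at different sites gives identical formulas, so the wrong product can satisfy the prediction. Here glucosylated betanidin will give m/z 551.15, lose glucose to give 389, and absorb near 538 nm. Like the shared antibody sites, these properties invite a familiar name, betanin, without establishing it.

The product to expect is gomphrenin I, the 6-O-glucoside, rather than betanin, the 5-O-glucoside. This is an empirical finding with limited support, and probably reflects a host glucosyltransferase's preference. The investigator should separate standards of both on a C18 column, compare retention times, and spike each into its own portion of extract. Control leaves also given a 5-O-glucosyltransferase should show betanin and essentially no gomphrenin I.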